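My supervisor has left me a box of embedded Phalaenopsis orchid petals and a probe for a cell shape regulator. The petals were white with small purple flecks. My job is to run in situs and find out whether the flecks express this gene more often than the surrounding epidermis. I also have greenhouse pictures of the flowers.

How will I know which cells were purple? I can't reliably trace a thin slice back to tiny flecks in a greenhouse picture. In snapdragon, though, pigment can remain in wax sections until dewaxing and later processing remove it. That is qualitative evidence from another species, so I'll try one unstained orchid section.

If flecks are sharp, I'll photograph every section before dewaxing, confirm the images, hybridize, and overlay the same fields by anatomy. If they are missing or blurred, I'll need fresh petal close-ups with landmarks recognizable after cutting.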